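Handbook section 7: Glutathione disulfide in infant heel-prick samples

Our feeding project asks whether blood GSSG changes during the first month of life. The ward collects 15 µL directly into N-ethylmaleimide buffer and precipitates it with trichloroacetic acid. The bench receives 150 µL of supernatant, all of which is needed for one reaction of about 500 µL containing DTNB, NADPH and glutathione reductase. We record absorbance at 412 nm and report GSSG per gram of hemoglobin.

The slope comes from reductase repeatedly recycling glutathione, so any inhibitor mimics low GSSG. That includes N-ethylmaleimide and the solvent used to remove it.

1. Shake the supernatant with 750 µL of 1-octanol for two minutes. Octanol preserves about 95% of the rate, whereas dichloromethane loses about half, and chloroform and ethyl acetate lose more.
2. Spin and discard the upper layer, which holds the extracted N-ethylmaleimide.
3. Extract three times altogether, because each round leaves one fifth behind.
4. Neutralize and assay without evaporation, since little octanol dissolves.
5. Process standards identically, because the acid also inhibits.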